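In detergent, the receptor mGlu5 stops activating the signalling protein Gs when glutamate joins a second activating ligand. This looks like selectivity, but the response returns in a lipid bilayer. Detergent may distort or destabilize the receptor.

Similarly, clean trimers of the neuronal scaffold gephyrin run through a sizing column apart from a truncated form of their partner, collybistin. Larger oligomers or brain lipids allow assembly, probably through an extra gephyrin self-contact. In both cases, purification removes support that an interaction needs.

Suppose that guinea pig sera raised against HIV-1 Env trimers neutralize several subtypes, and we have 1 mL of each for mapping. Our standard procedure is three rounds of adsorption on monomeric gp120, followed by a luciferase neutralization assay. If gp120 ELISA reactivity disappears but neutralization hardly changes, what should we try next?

The adsorbent is another protein taken out of its setting, with the trimer missing instead of the bilayer. Moving straight to apex or gp41 mapping could overlook antibodies that recognize gp120 glycans only as the virus presents them.

Failed depletion does not eliminate the N332 supersite. This is seen in some human cohorts and not others, for uncertain reasons, and remains a possibility to check in vaccine sera.

1. Obtain single and double supersite glycan knockout pseudoviruses, with parents, across subtypes.
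2. Titrate every serum, depleted or not, with apex mutants alongside.
3. Compare with adsorption, giving precedence to titer losses in more than three backgrounds.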